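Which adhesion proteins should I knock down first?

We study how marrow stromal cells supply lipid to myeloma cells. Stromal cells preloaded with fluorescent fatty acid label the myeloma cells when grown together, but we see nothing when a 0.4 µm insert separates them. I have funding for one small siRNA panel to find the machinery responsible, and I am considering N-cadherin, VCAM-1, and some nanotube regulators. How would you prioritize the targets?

Best answer: Hold the order until you have tested unfiltered conditioned medium. Your whole panel assumes that contact is required, but the insert may also have blocked large microvesicles or budded lipid droplets. If those carry the label, you could spend the budget on the wrong process.

1. Label and wash the stromal cells, saving the last wash. Leave them in dye-free medium for roughly 24 hours.
2. Clear the medium at 300 × g for five minutes, retain any floating fat, and confirm under the microscope that it is free of donors. Use it fresh. This handling matters most, because routine 0.22 or 0.45 µm filtration, harder spins, and freezing can remove or damage large carriers.
3. Put about 500 µL on myeloma cells in each well of a 24-well plate.
4. Give other wells the same batch passed through a 0.4 µm filter, or the last wash to detect carryover. Repeat the inserts and direct co-culture at matched cell ratios.
5. Image at 6 and 24 hours, and later if signal is still rising. Use confocal stacks to show that it is internal.
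6. Subtract background and calculate the fraction lost as 1 − (filtered signal / unfiltered signal). Also filter albumin-bound probe alone to see whether the dye simply sticks to the membrane.

Then choose the panel. If unfiltered medium transfers label while inserts do not, contact is unnecessary, and released material deserves attention first. If both work on repetition, contact is again unnecessary and some carriers are small. If only direct co-culture works, your adhesion and nanotube candidates are sensible.

Do not jump straight to vesicle-shedding genes either. The large-carrier explanation rests on limited evidence, with size inferred, so isolate and image the particles before picking targets around it.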